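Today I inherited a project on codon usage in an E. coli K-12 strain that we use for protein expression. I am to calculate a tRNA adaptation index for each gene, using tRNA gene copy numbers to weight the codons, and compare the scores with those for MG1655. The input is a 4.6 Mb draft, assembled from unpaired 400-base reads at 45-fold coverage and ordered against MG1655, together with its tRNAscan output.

I cannot take copy numbers from this draft. Such assemblies retain only about half of K-12's 86 tRNA genes, however deep the coverage. Tandem arrays that break contigs tend to disappear completely, along with most tRNAs in rRNA operons, so even an abundant tRNA could score zero and distort my weights.

I will align the draft to MG1655 and treat tRNAs missing at repeat breaks as unresolved, provisionally giving them their reference copy numbers. Any claim that our strain differs at those loci will need reads that span them.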